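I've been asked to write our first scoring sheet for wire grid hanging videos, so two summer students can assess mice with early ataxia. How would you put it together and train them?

I'd keep it to one page, with one row per trial and a few countable events, because beginners agree much better on counts than on ratings such as mild or moderate. Early ataxia may change how mice hang before hang time falls. Healthy mice climb about and sometimes hang by their forepaws, while ataxic mice tend to hold on and pause, so teach the students never to count those releases as slips, or controls could score worse.

After columns for video code, scorer and trial number, I'd include these:

- Latency runs from full inversion until the last paw lets go, with a tick box for reaching your limit, commonly 60 or 120 seconds.
- A slip is an obvious missed grasp or a loss of grip leading straight to a fall, counted once per event. Tally front and hind paws separately, and exclude clean steps.
- A hindlimb release is both hindpaws hanging free while the forepaws hold on. Tally forelimb releases separately.
- A pause is about a second or more without moving. Record the number and total duration.
- Activity is the number of hindpaw steps in the first 30 seconds, or until the fall, since still mice rarely slip.
- Notes cover tremor and time when the paws were hidden.

Have them record raw numbers, and calculate rates per minute of visible hanging afterwards. Keep genotype and body weight in a separate file so they stay blind. Provisionally read more pausing and fewer hindlimb releases as worse, and check against beam walking within each genotype. Releases that accompany weakness or early falls may be real failures.

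Before they start, try the sheet yourself on about fifteen videos spanning normal to clearly affected. Save short examples of each event and of near misses that don't count, as these teach better than written definitions. Score five videos together, then have each student do the other ten alone, using half speed for slips. Aim for latencies within a second or two and an intraclass correlation of at least 0.8 for counts. If they fall short, review the disagreements, tighten the wording and retest on fresh clips. Simplify or drop any item that stays unreliable.

Give each student a random mix of genotypes and ages, so that scorer differences can't mimic an effect. Have both score the same 20% of videos, and compare these weekly to catch drift while it's still easy to fix.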